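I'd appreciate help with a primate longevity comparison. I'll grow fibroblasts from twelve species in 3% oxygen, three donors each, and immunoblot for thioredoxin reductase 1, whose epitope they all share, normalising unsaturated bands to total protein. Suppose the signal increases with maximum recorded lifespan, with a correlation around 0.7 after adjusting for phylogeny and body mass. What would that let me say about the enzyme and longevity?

The first thing to consider in a cross-species blot is whether band intensity reports abundance or antibody affinity. Affinity would have to vary substantially, and in step with lifespan, to create your trend. With a shared epitope on denatured protein, that is very unlikely, and unsaturated bands normalised to total protein should give a fair comparison.

Culture conditions could also matter, because thioredoxin reductase 1 is a selenoprotein that responds to selenium supply and oxidative stress. Again, the effect would need to track lifespan. Growing the cells in 3% oxygen reduces differences in oxygen stress, and with a common medium, serum lot and comparable passage, I see little reason to expect such a bias.

The more real limit is precision. Your effective sample is twelve species, since extra donors only sharpen each species' mean. A correlation of 0.7 is probably just clear of conventional significance, with a rough 95% interval of 0.2 to 0.9, so the direction is better established than the strength.

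You could say that, among these primates, longer-lived species have more thioredoxin reductase 1 protein in cultured fibroblasts, beyond what body mass and shared ancestry explain. That is a sound comparative association, consistent with the idea that greater cytosolic redox maintenance accompanies the evolution of long life. It would not show that the enzyme extends lifespan, or that its activity or its abundance in other tissues is higher. An activity assay, followed by knockdown to test its contribution to stress resistance, would be the natural next step.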